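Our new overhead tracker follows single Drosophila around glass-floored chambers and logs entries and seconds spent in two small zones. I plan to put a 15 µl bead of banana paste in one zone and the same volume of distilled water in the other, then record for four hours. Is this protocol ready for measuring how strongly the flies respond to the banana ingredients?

The tracker will count interest in a lasting, moist lump as interest in banana. Flies can enter and linger much more at plain agar than at water, so your reference zone needs a comparable object.

Dissolve agar in hot water with no additives, trying 1–2% first, and cast 15 µl beads. Film a chamber without flies to confirm that they resemble the paste in size and stand for four hours. Then assign some chambers to banana versus agar and others to agar versus water. Randomise the zones and provide a separate drinking source. The agar response is little studied across strains and apparatus, and the second pairing measures it in yours.

With each fly as a replicate, apply a paired test to entries and model dwell time separately. Give banana-to-agar ratios with confidence intervals, using only agar from the banana chambers. Leave zones active after drying, and also analyse the earlier period alone. Claim a response beyond that to a foodless bead only if banana outperforms agar.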